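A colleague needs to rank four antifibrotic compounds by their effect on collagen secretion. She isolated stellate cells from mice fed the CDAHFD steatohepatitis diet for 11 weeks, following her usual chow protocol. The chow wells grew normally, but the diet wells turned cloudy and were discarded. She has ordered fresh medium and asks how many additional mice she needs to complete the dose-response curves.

More mice will probably give more cloudy wells, because gut bacteria likely arrive inside CDAHFD livers. After the EGTA perfusion, put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in every buffer, and retain antibiotics in culture. Treat controls identically. Sterility is not guaranteed, so watch one diet preparation daily beside chow and buffer-only wells before budgeting animals. She should also decide which cells to dose, since these fibrotic livers yield fragile, droplet-rich, green-autofluorescent cells that appear stellate but need desmin, CD45 and F4/80 staining.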